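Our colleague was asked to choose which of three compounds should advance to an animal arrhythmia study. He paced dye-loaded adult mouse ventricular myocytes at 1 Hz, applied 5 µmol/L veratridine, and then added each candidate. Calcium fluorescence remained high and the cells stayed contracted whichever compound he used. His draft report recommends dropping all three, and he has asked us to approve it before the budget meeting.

Using a customary voltage-clamp dose overlooks how paced, intact cells accumulate sodium and then calcium. His dose was probably over a hundredfold too high, causing irreversible overload that would defeat even a useful compound. The decision should wait.

He should repeat the challenge near 20 nmol/L, counting unstimulated transients over several minutes. Since that value is only lightly documented, he should adjust upward gradually for regular cells and downward for deteriorating ones. Once events persist in cells that survive the whole assay, he can rank candidates by how much they reversibly lower the count.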